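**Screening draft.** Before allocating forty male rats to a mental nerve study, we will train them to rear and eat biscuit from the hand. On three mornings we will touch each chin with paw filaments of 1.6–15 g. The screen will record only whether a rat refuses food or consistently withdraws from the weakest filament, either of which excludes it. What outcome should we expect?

**Comments.** These forces come from another body site, and a stimulus too weak for its new target makes responders look like non-responders. That will happen here: chin thresholds during feeding average about 16–32 g. Measuring them takes filaments up to 40 g, and, after surgery, each side's own baseline, since a rise on the uninjured side can pass for hypersensitivity.

But your decision rests entirely on the bottom filament. A rat with a 16 g threshold and one with a 32 g threshold both pass, correctly. Expect to exclude roughly one in twenty, and run the screen as drafted.

1. Train for about 12 days.
2. Apply the existing filaments during steady eating.
3. Exclude food refusers and consistent 1.6 g responders.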